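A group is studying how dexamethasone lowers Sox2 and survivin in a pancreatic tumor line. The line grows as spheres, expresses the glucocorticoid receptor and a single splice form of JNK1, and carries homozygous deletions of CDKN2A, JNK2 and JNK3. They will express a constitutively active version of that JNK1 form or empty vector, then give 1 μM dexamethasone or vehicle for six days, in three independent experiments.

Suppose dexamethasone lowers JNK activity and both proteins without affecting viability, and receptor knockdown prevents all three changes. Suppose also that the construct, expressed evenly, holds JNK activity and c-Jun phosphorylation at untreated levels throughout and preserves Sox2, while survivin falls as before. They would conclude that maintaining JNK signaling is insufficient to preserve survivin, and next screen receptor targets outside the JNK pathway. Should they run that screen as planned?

The conclusion is a narrow one, and it depends on the construct having really maintained the signaling that dexamethasone removes. A failed rescue would mean little if expression were patchy, if activity faded during the six days, or if the drug suppressed the construct too. Even expression and sustained JNK activity exclude those explanations. Because activity stays at untreated levels, there is also little reason to suspect that excessive JNK signaling lowers survivin through a separate stress response.

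Can one JNK1 construct stand in for the whole family? In many cells it could not, since JNK genes and splice forms differ in their substrate preferences. Survivin might then depend on a form that was never restored, even while c-Jun phosphorylation looked normal. This line, however, lacks both copies of JNK2 and JNK3 and expresses only the JNK1 form being supplied. There is no other isoform left to restore, and adding one would test signaling these cells do not possess.

An engineered kinase might still differ from the native one in location or timing, but nothing here points to such a defect. It maintains c-Jun phosphorylation and preserves Sox2 in the same cultures in which survivin falls, showing that it supports both a direct substrate and a downstream outcome. Unchanged viability argues against survivin loss through cell death, and receptor knockdown ties the effect to the glucocorticoid receptor.

Survivin does vary with the cell cycle, and CDKN2A deletion does not prevent every kind of arrest, so the receptor could lower it indirectly by slowing proliferation. That would be one mechanism for the screen to uncover, and it would leave the stated conclusion intact. The same is true if JNK contributes alongside another pathway, because the group claims only that maintaining it is not enough.

On these results, reproduced across three experiments, that claim is well supported for this line, although there is no assurance that a single receptor target will explain the decline. They should run the screen as planned.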